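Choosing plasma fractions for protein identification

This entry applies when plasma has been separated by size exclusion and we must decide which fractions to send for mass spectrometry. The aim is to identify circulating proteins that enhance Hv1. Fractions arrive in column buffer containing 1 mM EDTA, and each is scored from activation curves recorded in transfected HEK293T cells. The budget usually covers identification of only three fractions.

The usual approach is to match the bath to the sample buffer and rank the shifts. However, external EDTA alone shifts Hv1 by about −40 mV in these cells, so the best fraction may score zero and be discarded.

1. Exchange every fraction into chelator-free bath containing 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and record in that bath. This matters most, because it leaves gating room to shift.
2. Compare bath, fraction, 1 mM EDTA and both at matched pH, because masking depends on the protein and the cells.
3. Rank fractions by the change in half-activation voltage without chelator. Keep those that lose their effect in EDTA, since saturated gating could explain the loss.
4. Run 500 µM albumin to show that the cells respond, and expect albumin-rich fractions to score well.
5. Retest the leaders on H140A, which binds zinc poorly. Favor those that still work, since they are less likely merely to remove zinc.
6. After identification, use S3–S4 loop mutants and FRET before claiming binding, because a shift alone cannot establish it.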